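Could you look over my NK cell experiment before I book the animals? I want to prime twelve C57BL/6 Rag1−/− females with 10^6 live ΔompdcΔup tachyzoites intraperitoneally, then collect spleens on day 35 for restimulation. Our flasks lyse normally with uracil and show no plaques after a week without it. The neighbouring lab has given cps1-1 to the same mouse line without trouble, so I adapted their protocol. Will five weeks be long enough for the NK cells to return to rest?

Your protocol comes from cps1-1, but your strain starts dividing at about 1 µM uracil, roughly thirty times less than theirs needs. Blank flasks cannot reveal that. At your dose, expect slow expansion without reversion and deaths in two to three weeks, well before your harvest. Host uracil is the likely cause, although that is unproven.

First, borrow cps1-1 and compare the stocks. Filter fresh tachyzoites, wash twice, infect fibroblasts at a multiplicity of 0.1 for one hour without uracil, and rinse. Give duplicate wells zero uracil or twofold steps from 0.25 to 512 µM. At 32 hours, count parasites in 50 random vacuoles per well. Do three independent runs and plot where growth starts and levels off. If yours starts far lower, switch to cps1-1.

No threshold guarantees safety, so pilot the chosen strain and dose through day 35, with wild-type controls and humane endpoints. Count free parasites and infected cells through day 12, reculture with and without uracil, and measure serum IFN-γ, IL-12 and IL-10. That pilot can also show when NK activation subsides.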